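Dear student,

Cytokeratin staining is meant to find rare tumour cells in blood. Directly labelled antibodies perform well on a cell line with plenty of this protein, but overlook most cells with little, many of which amplified staining reveals. Success with a bright standard says little about dim targets. Keep that in mind for your project.

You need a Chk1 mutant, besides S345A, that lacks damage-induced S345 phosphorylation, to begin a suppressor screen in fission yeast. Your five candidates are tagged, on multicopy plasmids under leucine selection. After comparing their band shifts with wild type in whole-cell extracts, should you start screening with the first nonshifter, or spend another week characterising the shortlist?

Wild type is your bright standard, and a partly phosphorylated mutant is the overlooked cell. Multicopy Chk1 already shifts proportionally less than integrated Chk1, so a mutation can erase the visible band while leaving phosphorylation. You could spend months trying to restore something that was never lost.

Take the week, because failure to shift cannot show that a candidate is unphosphorylated. Your equivalent of amplified staining is enrichment combined with a phospho-specific antibody. Immunoprecipitate from about 10 mg of extract, with and without UV, then blot for phospho-S345 and the tag. Drop candidates with any reproducible induced band. Choose one that stays blank despite recovery like wild type's, in a run where wild type responds and S345A and empty vector give no phospho-signal.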